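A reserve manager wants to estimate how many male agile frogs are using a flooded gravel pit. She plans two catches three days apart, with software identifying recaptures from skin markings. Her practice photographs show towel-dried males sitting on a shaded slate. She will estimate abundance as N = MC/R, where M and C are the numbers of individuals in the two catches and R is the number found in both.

**1. How could her photographs distort the estimate?**

Sitting frogs hide their leg markings, and skin relief casts misleading shadows even when dried and shaded. Both can make a recapture look like a new animal. That lowers R and inflates N, so missing a fifth of recaptures raises the estimate by a quarter.

**2. How should she take the pictures?**

She should rinse each male and photograph it briefly submerged in a plain basin of shallow, clean, amphibian-safe water, which suppresses shadows and gloss. A colleague standardises the pose by holding the ankles and easing the legs back, untwisted, slightly flexed and with their markings uncovered. She photographs the whole back and legs squarely through calm water, under an umbrella and without flash.

**3. How can she tell whether R is trustworthy?**

Outdoor performance is not established, so she should query verified recaptures against a realistically sized catalogue holding one true match each. The false rejection rate is the number ranked worse than k divided by the number queried. Calculating it for k = 1, 10 and 20 shows how many candidates need inspecting by eye.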